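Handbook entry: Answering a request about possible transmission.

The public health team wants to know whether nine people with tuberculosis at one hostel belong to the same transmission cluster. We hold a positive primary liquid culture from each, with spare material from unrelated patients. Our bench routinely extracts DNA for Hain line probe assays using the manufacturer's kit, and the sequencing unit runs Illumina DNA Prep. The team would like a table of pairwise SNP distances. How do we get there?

SNP distances require well-covered genomes, so settle the extraction first. Our kit, GenoLyse, is alkaline, which seems to rule it out because tagmentation needs double strands. Once precipitated and bead-cleaned, however, its extracts can sequence about as well as CTAB extracts, which take over eight hours. The mechanism is unknown.

1. Pilot the steps below on spare individual cultures, including sparse ones, alongside CTAB. The supporting evidence is limited and does not establish failure rates.
2. Use heat-inactivated cells, washed in saline and treated with DNase, so that fewer reads go to foreign DNA.
3. Follow the GenoLyse instructions, extending the 95°C incubation to ten minutes. Do not substitute Xpert sample buffer, whose extracts can show plenty of DNA yet fail library preparation.
4. Spin at 21,000 × g for ten minutes to remove debris. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol to precipitate the DNA.
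5. Keep at −20°C for an hour and spin for ten minutes at 4°C. Wash with 70% ethanol, dry, and dissolve in 20 µL of water.
6. Purify with an equal volume of AMPure XP beads, because unpurified lysate cannot be assumed to work.
7. Screen by PCR for a mycobacterial target of about 600 bp. This warns of unusable extracts better than yield or A260/230 does, although a positive result is no guarantee.
8. Make Illumina DNA Prep libraries and check concentration and fragment size. Five million 150-base reads should give around 100× median depth.
9. If pilot mapping, depth and variant calls agree with CTAB, process the hostel cultures.
10. Count SNP differences at reliably covered positions, masking repeats. Repeat poorly covered samples, because missing positions can hide differences and suggest false links. Interpret the distances alongside contact histories.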